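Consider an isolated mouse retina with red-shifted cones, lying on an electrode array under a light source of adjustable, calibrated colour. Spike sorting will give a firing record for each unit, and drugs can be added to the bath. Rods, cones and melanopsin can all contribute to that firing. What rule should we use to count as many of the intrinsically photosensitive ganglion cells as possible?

The conventional count is the set B responding to 10 s steps under synaptic blockade, which can omit about two thirds of putative ipRGCs. We therefore need evidence obtainable before adding drugs.

A pigment with sensitivity s(λ) receives excitation E = ∫ I(λ)s(λ) dλ from spectrum I. Choose two spectra with equal E for each cone pigment but very different E for melanopsin, both bright enough that rods should transiently saturate. Cone contributions then ideally cancel, so extra sustained or prolonged firing to the melanopsin-high spectrum (t-test, p < 0.0025), without an equivalent onset increase, suggests direct or indirect melanopsin drive. Call these units S.

Counting each unit once gives

N = |B| + |S| − |B ∩ S|.

The overlap can be tiny, so either set alone can undercount, and requiring both discards nearly everything. N counts only candidates, since limited data suggest roughly a third could be false.

The gain, N − |B|, differs between labs, so measure yours. Drop S if shuffled spectral labels give as much gain, and lengthen blockade steps if 60 s steps recover most of it. Otherwise, report N alongside each group.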